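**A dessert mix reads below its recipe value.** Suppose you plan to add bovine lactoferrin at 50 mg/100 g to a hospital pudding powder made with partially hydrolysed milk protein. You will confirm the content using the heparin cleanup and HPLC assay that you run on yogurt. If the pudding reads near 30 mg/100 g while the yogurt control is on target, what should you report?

The reading comes from whatever lactoferrin survives extraction and capture, compared with standards that undergo neither. Preparation losses therefore look like missing ingredient. Yogurt extracts well in a single pH 8 phosphate round, whereas some partially hydrolysed formulas yield only about half their added lactoferrin. Your control consequently cannot vouch for the pudding, and formula results themselves vary from lab to lab.

**Test.** Assay the pudding in triplicate, both as received and with an extra 50 mg/100 g. Give every portion two extractions in warm 200 mM phosphate at pH 8. An increase of 45–55 mg/100 g means 90–110% recovery, so report the unspiked result from that run.

**Action for a smaller increase.** The remedy that largely prevents the loss in formula, though untested in pudding, is 200 mM disodium hydrogen phosphate, 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% (w/v) Tween 20, brought to pH 6.0 with phosphoric acid. Repeat both sets in it, shaking 1 g with 11.5 mL at 40°C for 60 minutes, centrifuging and re-extracting with 11 mL. Report the new unspiked value once the increase reaches 45–55 mg/100 g.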